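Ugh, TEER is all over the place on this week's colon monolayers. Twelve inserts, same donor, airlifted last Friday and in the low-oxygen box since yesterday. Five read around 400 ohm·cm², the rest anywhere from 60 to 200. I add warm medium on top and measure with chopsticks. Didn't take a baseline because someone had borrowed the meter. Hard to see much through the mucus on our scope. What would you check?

My best bet is that the low inserts have small gaps, from airlifting before full confluence or from damage in low oxygen. Without a baseline you can't tell which, but 400 is respectable, so those five are probably fine.

Rule out the measurement first, since it's quickest. Add equal volumes of warm medium, equilibrate for 15 to 20 minutes, and read a blank and each insert three times at the same electrode depth. If values jump around, clean mucus off the chopsticks or borrow a cup electrode.

If they stay low, look for medium pooling on top a few hours after removing it. Then add 4 kDa FITC-dextran apically at 1 mg/mL and sample below after two hours, comparing high, low and blank inserts. High flux confirms a leak. Live calcein staining shows holes through mucus, so scan the whole membrane, including the rim.

Check whether the basal medium gets oxygen in that box, and whether the bad inserts cluster at the plate edge, which suggests drying. Return a few to the normal incubator. Recovery within two days implicates the box, while persistent gaps need resubmerging in expansion medium with 10 µM Y-27632.

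Check the membrane too. Airlifted primary colon cells on standard 0.4 µm polyester can develop damaged patches within two days of apical anoxia. If holes keep appearing only after boxing, despite basal oxygen, try 8 µm polyester with an anchored, dried collagen I film under Matrigel, as large pores alone prevent confluence. It may not help in your box, so run it beside your usual inserts.

Carry on with the good five, recheck them tomorrow and exclude any that stay leaky. Next time, measure before airlifting and before boxing, and keep two inserts in normal oxygen.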